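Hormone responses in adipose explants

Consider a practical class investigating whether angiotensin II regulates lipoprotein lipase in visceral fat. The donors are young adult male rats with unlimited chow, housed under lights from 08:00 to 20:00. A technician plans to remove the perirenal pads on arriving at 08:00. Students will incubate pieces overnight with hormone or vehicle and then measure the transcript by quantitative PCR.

The class could wrongly conclude that the hormone does nothing. Even in fed rats, perirenal fat removed at lights-on shows little or no suppression, probably because the relay protein phospholipase C β4 is scarce then. Move dissection to about six hours after lights-on, here 14:00, and leave food available until euthanasia. Waiting only two or three hours is no assured remedy, because that interval is untested. Support for the window is limited, so check it beforehand by comparing treated-to-vehicle responses in fat taken at 08:00 and 14:00.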